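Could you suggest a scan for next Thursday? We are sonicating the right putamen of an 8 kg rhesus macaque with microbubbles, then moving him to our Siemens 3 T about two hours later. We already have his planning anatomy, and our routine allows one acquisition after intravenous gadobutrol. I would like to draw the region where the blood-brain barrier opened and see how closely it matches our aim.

Enhancement comes from gadolinium that has entered tissue and from gadolinium still in blood. MPRAGE can obscure the first, while FLASH, despite its flatter background, shows both as bright.

Run T1-SPACE (T1-weighted 3D variable-flip-angle turbo spin echo), which suppresses flowing blood. Start from the vendor's T1 preset, with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels. Register it to his anatomy and trace the enhancement in three planes, watching for slow veins.

Evidence is limited and varies across labs, so make room initially for a gradient echo comparison.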